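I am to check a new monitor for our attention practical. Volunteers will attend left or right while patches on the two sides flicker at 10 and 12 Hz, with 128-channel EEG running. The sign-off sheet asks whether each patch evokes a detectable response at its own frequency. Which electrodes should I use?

My instinct is to take the strongest, which lets one spot speak for an entire map. That can mislead when the question concerns a difference, since a map that changes shape may change most away from its peak. With this kind of flicker, attention can act ipsilaterally while the response peaks contralaterally, so testing attention would call for a whole-scalp cluster permutation test.

But the sheet asks only about detection. My volunteers may well have an ipsilateral attention effect, and it cannot make a clear contralateral response any less real.

I'll use the peak electrodes opposite each patch. I'll drop the first 0.5 seconds, Fourier transform detrended segments containing whole cycles of both tags, and look for narrow peaks at 10 and 12 Hz.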